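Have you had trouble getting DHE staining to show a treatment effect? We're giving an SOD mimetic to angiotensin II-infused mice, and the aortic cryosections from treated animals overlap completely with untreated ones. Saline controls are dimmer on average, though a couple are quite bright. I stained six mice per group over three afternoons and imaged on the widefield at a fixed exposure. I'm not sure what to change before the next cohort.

DHE often misses treatment effects, and your bright saline controls suggest staining variability. Replot by afternoon first, then address these in order:

1. Batches drift as dye oxidizes. Stain all groups together, using freshly cut, unfixed sections and fresh 5 µM DHE for 30 minutes at 37°C in the dark. Image after a consistent delay.

2. Elastin autofluoresces. Include unstained sections and measure only nuclear signal, blinded, averaging three sections per mouse.

3. Red fluorescence isn't specific for superoxide. Pretreat adjacent sections with PEG-SOD and compare the inhibitable signal.

Get saline and angiotensin II separating on spare sections before starting another cohort. If they won't, measure 2-hydroxyethidium by HPLC in fresh aorta. If they separate but treatment still does nothing, check the mimetic's dose and timing.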